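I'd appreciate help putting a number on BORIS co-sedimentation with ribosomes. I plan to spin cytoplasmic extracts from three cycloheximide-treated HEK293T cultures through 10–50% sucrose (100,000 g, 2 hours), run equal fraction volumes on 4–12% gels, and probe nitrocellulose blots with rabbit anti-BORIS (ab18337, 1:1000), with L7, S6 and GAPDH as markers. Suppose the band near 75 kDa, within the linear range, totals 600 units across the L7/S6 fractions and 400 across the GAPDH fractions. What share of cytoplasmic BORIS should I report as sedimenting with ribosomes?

The calculation depends first on the band being BORIS. Its paralogue CTCF shares a similar zinc-finger region, so cross-reaction is conceivable. However, full-length CTCF migrates at roughly 130–140 kDa, well resolved from 75 kDa on a 4–12% gel, and is mainly nuclear. To distort the result, a CTCF fragment or shorter form would have to be abundant in the cytoplasm, run at the size expected for BORIS and carry the epitope. Nothing described suggests that combination.

The second question is whether the sums represent amounts. Loading equal volumes of equally sized fractions preserves each fraction's share, and the signals are within the linear range. Provided the totals cover all fractions containing the band, with comparable transfer and exposure, no further normalisation is needed. The share is therefore 600 divided by 1,000.

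The figure to report is about 60% of the cytoplasmic BORIS recovered from the gradient co-sedimenting with L7/S6-containing fractions, with 40% in the light GAPDH fractions. It should be calculated for each culture and given as the mean and spread. An EDTA or puromycin shift would be needed to claim physical association with ribosomes, but co-sedimentation can be reported as it stands.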